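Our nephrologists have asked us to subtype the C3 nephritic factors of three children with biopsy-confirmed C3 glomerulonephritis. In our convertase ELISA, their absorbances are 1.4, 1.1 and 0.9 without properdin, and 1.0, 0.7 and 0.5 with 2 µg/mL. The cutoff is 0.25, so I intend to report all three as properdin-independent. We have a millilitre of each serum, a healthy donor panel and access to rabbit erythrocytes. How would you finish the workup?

For now, report the binding values with the subtype undetermined. Antibodies whose activity is suppressed by properdin in serum often still bind above cutoff at 2 µg/mL, which is below circulating levels. The drops cannot decide it either, since independent antibodies also lose binding. Let function determine the subtype.

1. Replenish C3 by combining equal volumes of patient and normal serum.
2. Form convertases on rabbit erythrocytes with C5 blocked, then develop lysis in a second step. Run parallel time courses with and without the properdin inhibitor Salp20, at 6.25 µg/mL of undiluted serum.
3. Read each arm after control lysis returns to background, at about 30 and 40 minutes with active properdin, and 50 and 60 minutes with Salp20.
4. Divide mean lysis by that of identically treated pooled normal serum from the same run. Each arm's cutoff is the donors' mean ratio plus three standard deviations. Check for outliers, because healthy people can carry inhibited activity.
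5. Call the antibody independent if both arms are positive, dependent if only the active-properdin arm is, and inhibited if only the Salp20 arm is.
6. Confirm using purified immunoglobulin in properdin-depleted and normal serum. Compare magnitudes, since purified inhibited antibodies may stabilize weakly in normal serum.
7. Add 0, 0.5, 1, 2 and 4 µg/mL properdin during ELISA convertase assembly, preferably going higher to bracket half-maximal inhibition (IC50). Subtract each sample's C3b-only signal, normalize to zero properdin, and fit a three-parameter logistic curve.
8. Compare IC50 values and confidence intervals with functionally typed references. Expect a few µg/mL for inhibited antibodies and nearer ten for independent ones. These guides are unvalidated and the higher one is extrapolated, so calibrate locally, especially for purified IgG, and settle intermediate results by function.

Tell the nephrologists that the clinical significance of an inhibited result is unknown.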